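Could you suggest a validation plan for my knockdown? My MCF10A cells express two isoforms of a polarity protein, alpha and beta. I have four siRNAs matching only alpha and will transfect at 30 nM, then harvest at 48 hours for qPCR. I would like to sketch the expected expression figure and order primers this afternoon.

Most people would order alpha primers and draw beta at 100%. However, beta may reproducibly climb with one siRNA and dip with another, usually changing less than alpha. Sketch a skewed ratio, leaving beta's direction for a pilot to settle.

Order primers for alpha, beta and a shared region, and run them for each siRNA separately in three independent transfections. Calculate 2^(−ΔΔCt) against non-targeting controls, then plot alpha, beta and their quotient. Believe beta shifts that recur beyond control noise, and keep siRNAs that reduce alpha both absolutely and relative to beta.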